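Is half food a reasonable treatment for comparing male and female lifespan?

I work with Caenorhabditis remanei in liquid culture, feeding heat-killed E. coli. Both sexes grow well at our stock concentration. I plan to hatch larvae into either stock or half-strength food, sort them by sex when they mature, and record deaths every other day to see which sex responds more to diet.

Rear them all at stock concentration, then wash the young adults and halve the food for one group. Heat-killed bacteria can support development with almost no surplus. In C. elegans, halving them can cause dauer arrest, even though live food tolerates far greater dilution. You could be left sorting a few unrepresentative adults. The evidence is limited and C. remanei may differ, so if larval exposure matters, first follow a test culture on the same batch for a week. Start at half strength only if nearly all mature.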